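Few antibiotic-resistant colonies from a root sample would seem to mean that the marked bacterium lost the contest. But certain wild rhizobia drop their resistance plasmid as they multiply, so a thriving strain can look feeble. A tally taken generations later mixes initial success with retention of the thing tallied.

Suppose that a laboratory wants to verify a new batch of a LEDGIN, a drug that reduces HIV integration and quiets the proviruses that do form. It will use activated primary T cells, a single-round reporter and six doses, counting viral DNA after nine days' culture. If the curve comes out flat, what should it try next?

Here too, generations separate event from measurement, and unequal losses along the way can cancel a real difference. Untreated cultures resemble the plasmid-losing strain, though by another route: cells expressing the reporter appear to be outgrown, while silent proviruses persist. Waiting for unintegrated DNA to fade can therefore flatten or invert the curve and condemn a good batch.

Since whole lineages dwindle, retesting the late sample won't help. Repeat the experiment and harvest around day 3, using Alu-LTR qPCR, which detects integrated copies, normalized to a single-copy gene. Sample the same cultures around day 7. An active batch should lower early counts with dose, and selection should appear as a later decline concentrated in untreated and low-dose cultures.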